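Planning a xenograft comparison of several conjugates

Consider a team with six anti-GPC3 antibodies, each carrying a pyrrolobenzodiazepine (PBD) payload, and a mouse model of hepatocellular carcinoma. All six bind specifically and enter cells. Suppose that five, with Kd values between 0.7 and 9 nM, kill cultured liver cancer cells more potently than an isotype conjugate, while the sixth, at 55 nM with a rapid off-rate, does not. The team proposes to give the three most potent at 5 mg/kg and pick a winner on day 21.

This proposal risks excluding the best conjugate and producing a tie among the rest. With this target and payload, a moderate binder that dissociates quickly can be indistinguishable from isotype in culture, yet hold tumors down at doses that allow regrowth under much tighter binders. In a well, nonspecific toxicity likely sets in before such a binder delivers much through GPC3. In a mouse, the tight binders stay beside vessels and leave the circulation earlier, probably because GPC3 captures and removes them.

A better design has five steps.

First, choose the arms. Take the 55 nM conjugate, the most potent of the other five and the isotype into the one model. Match their drug loading and give equimolar amounts.

Second, and most important, reduce the dose. Expect candidates to tie at 2.5–5 mg/kg and to separate at 0.6–1.5 mg/kg, with the exact range depending on the model. Pair a fully active dose with about a third of it, such as 3 and 1 mg/kg, and descend further if the tie persists.

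Third, extend observation to six or seven weeks. A tumor can stay suppressed for a month before returning, so day 21 is too early. Any exposure comparison needs at least three weeks of blood samples, since the first week can look the same for all.

Fourth, read the result at a dose where the culture favorite gives only partial control. If the 55 nM conjugate surpasses isotype and lasts at least as long as the favorite, remove the viability requirement. Try admitting candidates on specific binding and internalization, both scored as pass or fail. If the favorite wins, it remains the right choice.

Fifth, evaluate tolerability in its own experiment, as good efficacy does not establish safety.

Efficacy does not rise steadily as affinity falls, so the sixth conjugate must earn selection. The team should give it an arm and choose on durable low-dose control with acceptable toxicity.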